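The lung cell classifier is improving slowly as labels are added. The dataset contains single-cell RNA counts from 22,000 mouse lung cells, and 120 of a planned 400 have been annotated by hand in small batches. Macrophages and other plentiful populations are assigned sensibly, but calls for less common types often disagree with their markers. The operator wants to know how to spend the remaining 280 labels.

Remove doublets in a dedicated step, then spend the labels on the most uncertain cells. Fit a random forest to about 20 principal components using your current annotations. Evaluate entropy, −Σ p log₂ p, from each unlabeled cell's predicted probabilities, annotate the leading ten, and refit after every batch. Turn down questionable profiles one by one.

Next, inspect the selection settings. A target near the 75th entropy percentile, or the 25th percentile of maximum probability, is sometimes set to keep artifacts out. Remove it. With doublets already filtered, these targets typically give lower accuracy than choosing blindly. This warning concerns picking at a percentile, and it does not settle whether drawing from everything above one works.

If a type still has no labels, add cells with the highest mean expression of its markers, because resemblance to a known type can keep its entropy low.

Gains vary and are unconfirmed with abundant doublets or inconsistent annotation. Given reference labels, assess held-out balanced accuracy against an equal random budget across roughly ten splits.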